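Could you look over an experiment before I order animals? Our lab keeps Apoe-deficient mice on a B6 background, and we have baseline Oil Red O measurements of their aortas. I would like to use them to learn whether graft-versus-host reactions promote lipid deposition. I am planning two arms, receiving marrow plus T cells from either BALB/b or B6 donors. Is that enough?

Add a marrow-only arm for each donor. Your main test is BALB/b marrow with versus without T cells, while the B6 pair only checks that any increase requires mismatch. Grafts supply plaque macrophages, and inherited resistance can apparently outweigh alloreactivity, leaving BALB/b recipients with smaller lesions despite harmful T cells.

That expectation comes from Ldlr-deficient hosts, and findings vary between labs, so pilot both marrow-only arms to gauge your donor effect. Check that measurable plaque develops at all, because wild-type marrow supplies ApoE and largely corrects your mice's high cholesterol.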